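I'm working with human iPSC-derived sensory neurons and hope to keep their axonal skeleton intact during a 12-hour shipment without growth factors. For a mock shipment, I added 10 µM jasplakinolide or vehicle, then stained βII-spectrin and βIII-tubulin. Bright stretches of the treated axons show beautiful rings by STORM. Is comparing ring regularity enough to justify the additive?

Ring images come only from places that still contain spectrin. In mouse sensory axons, your dose keeps most regions ordered but empties others, while NGF deprivation disorders spectrin without reducing coverage. Bright stretches could therefore flatter your additive.

Select distal axons by tubulin, since healthy proximal ones can look irregular. Report the fraction of tubulin centerline length carrying spectrin separately from regularity, the autocorrelation peak near 190 nm minus the trough near 95 nm. Whether human axons develop gaps is uncertain, so also compare drug with vehicle in fully fed cultures.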